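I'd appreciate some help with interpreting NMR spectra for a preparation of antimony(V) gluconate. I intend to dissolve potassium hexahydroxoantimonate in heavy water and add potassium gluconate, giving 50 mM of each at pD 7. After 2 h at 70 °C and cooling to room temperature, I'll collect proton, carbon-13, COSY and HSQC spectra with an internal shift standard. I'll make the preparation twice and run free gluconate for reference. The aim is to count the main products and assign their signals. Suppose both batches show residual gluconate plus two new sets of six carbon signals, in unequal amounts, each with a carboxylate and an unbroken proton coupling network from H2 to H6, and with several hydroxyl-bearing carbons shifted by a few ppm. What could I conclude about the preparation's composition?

Each new six-carbon set represents a distinct gluconate environment in slow exchange with free ligand, so the question is whether anything besides antimony binding could produce one.

Heating is the first candidate. Two hours at 70 °C and neutral pD is mild for gluconate, and antimonate is a poor oxidant under these conditions. Oxidation or cleavage would remove protons or shorten the chain, whereas both your sets retain a carboxylate and the whole H2 to H6 network. Epimerisation needs much harsher conditions, and lactones are negligible at pD 7. Heating could alter the proportions of the complexes, but your conclusion concerns the preparation as made. An unheated sample left to equilibrate would be needed only to extend it to room-temperature synthesis.

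The glass could contribute borate, which also binds polyols and shifts their carbons. A main product would require several millimolar boron, far more than brief neutral heating should leach. Potassium binds only weakly, heavy water causes much smaller isotope shifts, and a usual standard such as DSS will not compete for antimony. None explains separate sets shifted by a few ppm.

Lastly, two sets could belong to one molecule containing two inequivalent gluconates. That would ordinarily give equal intensities, so clearly unequal amounts favour separate species. Use resolved proton integrals for the proportions, since routine carbon intensities are only approximate.

You can reasonably conclude that the preparation is a mixture of free gluconate and two main antimony(V) gluconate complexes, one more abundant, both with intact ligand. COSY and HSQC should assign positions 2 to 6, and the shifted carbons point to chelation through deprotonated hydroxyl groups. These spectra alone do not fix the antimony-to-ligand ratios or reveal uncomplexed antimonate. Varying the mixing ratio and adding mass spectrometry would help distinguish binding-site isomers from different stoichiometries.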